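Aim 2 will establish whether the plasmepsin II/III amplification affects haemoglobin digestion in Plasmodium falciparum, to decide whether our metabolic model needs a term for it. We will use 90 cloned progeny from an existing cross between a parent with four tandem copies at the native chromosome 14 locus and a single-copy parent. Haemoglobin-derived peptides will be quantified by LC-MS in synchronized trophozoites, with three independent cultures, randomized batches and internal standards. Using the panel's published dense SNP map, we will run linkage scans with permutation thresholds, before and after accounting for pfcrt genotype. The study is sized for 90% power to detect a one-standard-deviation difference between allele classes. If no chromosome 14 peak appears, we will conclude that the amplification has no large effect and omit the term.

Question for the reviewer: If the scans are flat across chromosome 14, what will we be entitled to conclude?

With about 45 progeny in each allele class, a difference of one standard deviation amounts to roughly 4.7 standard errors, against a genome-wide threshold probably near 3.5. The stated power is therefore credible if segregation is reasonably even. Replicate cultures, randomized batches and internal standards make it unlikely that assay noise would bury such an effect, and the most obvious competing locus, pfcrt, is accounted for.

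Nor am I worried about crossovers separating the markers from the locus. At roughly 15 kb per centimorgan, a dense map should misassign the parental segment in only one or two clones.

However, the SNPs report which parent supplied that segment, whereas the hypothesis concerns how many plasmepsin copies it now contains. A tandem array can contract by recombination between its repeats while every flanking SNP stays the same. These progeny have passed through meiosis, cloning and expansion, and extra copies may carry a cost without piperaquine. Even a 5% advantage per cycle would raise the odds of a contracted variant about fourfold in two months of culture. Nothing in the proposal establishes that progeny with the amplified parent's haplotype still have four copies.

Fairly modest losses would matter. If a quarter of that class had reverted to one copy, a true effect of one standard deviation would appear as 0.75. The expected signal would then sit at about the threshold, and power would fall from 90% to around a half. Widespread contraction to two or three copies could do similar damage. I cannot say how much has occurred, but I consider it a substantial risk when the decision rests on a negative result.

Flat scans would thus entitle the applicants to conclude that inheriting this chromosome 14 haplotype probably has no large effect on the measured peptides. They would not yet justify the same statement about the amplification. I recommend measuring copy number by qPCR or digital PCR in the cultures harvested for LC-MS, and testing peptide levels directly against it with pfcrt in the model. The term can reasonably be omitted if the resulting confidence interval excludes an effect large enough to matter to the model.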